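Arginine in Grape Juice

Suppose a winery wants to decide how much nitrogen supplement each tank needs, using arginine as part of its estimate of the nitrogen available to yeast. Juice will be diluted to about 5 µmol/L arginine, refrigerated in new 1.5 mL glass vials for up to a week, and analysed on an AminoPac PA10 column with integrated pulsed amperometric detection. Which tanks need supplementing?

Unwashed glass can make a deficient juice look adequate. It adds a peak overlapping arginine, worth roughly 0.6 µmol/L when fresh and 2.4 µmol/L after a refrigerated week, so these dilutions could read about 50% high. This is established for one supplier's glass, and others may differ. To test yours, inject water from glass and polypropylene, fresh and after a week, beside a low arginine standard. Unless the glass proves clean at both times, put samples, standards and blanks in polypropylene, and base the supplement doses on those readings.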